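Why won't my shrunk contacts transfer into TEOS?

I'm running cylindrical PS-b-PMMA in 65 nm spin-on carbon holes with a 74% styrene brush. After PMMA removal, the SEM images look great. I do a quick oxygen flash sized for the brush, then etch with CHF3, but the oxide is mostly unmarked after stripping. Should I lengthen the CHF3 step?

**Best answer:** Check for a PS plug first. Your brush can leave TEOS PMMA-wetting even while making the carbon walls PS-wetting. The floor then takes its own PMMA coating, and the attached PS collects between that coating and the cylinder. This can leave tens of nanometers of polymer, far more than your flash removes.

Get a TEM cross section after development. Divide the residue thickness by your in-hole oxygen etch rate, add overetch, and run that directional etch before CHF3, making sure you retain enough mask.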